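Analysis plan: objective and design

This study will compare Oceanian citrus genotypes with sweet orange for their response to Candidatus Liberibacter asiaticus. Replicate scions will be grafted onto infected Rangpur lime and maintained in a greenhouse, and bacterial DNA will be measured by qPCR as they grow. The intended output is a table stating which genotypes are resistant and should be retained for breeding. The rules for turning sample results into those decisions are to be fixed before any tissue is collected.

Basis of classification. The deciding outcomes will be leaf infection, budwood transmission and infection of forced regrowth, which clearly separate resistant scions from sweet orange. Stem results will be descriptive only. In this system, Oceanian stems can be positive up to the shoot tip while all three outcomes are negative, so scoring "any tissue positive" would misclassify useful plants. Tip signals are usually weak, but they can approach those of susceptible controls, an extreme known from very few plants.

1. Eligibility. A plant will enter the analysis once its rootstock is confirmed infected. Sweet orange controls will undergo every procedure, and assays will include uninfected material.

2. Assay. Midribs (0.5 g) and bark (0.3 g) will be extracted separately, with 100 ng of DNA used for 16S qPCR. Ct values of 34 or below will count as positive, those between 34 and 36 as suspect, and those over 36 as negative.

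3. Leaves. Monitoring will continue for 24 months. A positive stem will prompt a repeat test beside midribs and young flush from the same shoot.

4. Transmission. Two apical pieces of 3–5 cm from each scion will be grafted onto healthy sweet orange. Recipients will be tip-pruned after three months, and 4–6 of their leaves tested 12 and 24 months after grafting.

5. Regrowth. Because it destroys the canopy, this step will follow all other sampling of the scion. Each will be cut to 5 cm above the union, and 5–10 new leaves tested after 30 days.

6. Reporting. For each genotype and outcome, the table will give plants positive out of plants tested, next to sweet orange. A resistant call will not be presented as proof of immunity or that a plant could never be a source of infection.

7. Decision. Reproducibly positive leaves, including regrowth, or transmission to a recipient will exclude full resistance. No plant will be removed for a stem-only signal. Genotypes negative on all three outcomes, against positive sweet orange controls, will be classed as resistant and retained for breeding.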